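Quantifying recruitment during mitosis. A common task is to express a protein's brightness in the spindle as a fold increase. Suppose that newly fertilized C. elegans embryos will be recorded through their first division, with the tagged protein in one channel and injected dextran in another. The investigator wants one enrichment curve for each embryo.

Dextran makes a poor divisor in these embryos: it accumulates in the spindle region after nuclear envelope breakdown and so depresses calculated enrichment. Any injected alternative must first be shown to spread evenly, as a free fluorescent protein does. Polyethylene glycol is the leading candidate, pending that test.

The standard calculation needs no tracer. Correct for background and bleaching, mask bright spindle poles, and divide mean spindle intensity by mean embryo intensity before nuclear growth. Report this curve alongside a separate comparison of spindle-to-cytoplasm ratios for the protein and free GFP.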